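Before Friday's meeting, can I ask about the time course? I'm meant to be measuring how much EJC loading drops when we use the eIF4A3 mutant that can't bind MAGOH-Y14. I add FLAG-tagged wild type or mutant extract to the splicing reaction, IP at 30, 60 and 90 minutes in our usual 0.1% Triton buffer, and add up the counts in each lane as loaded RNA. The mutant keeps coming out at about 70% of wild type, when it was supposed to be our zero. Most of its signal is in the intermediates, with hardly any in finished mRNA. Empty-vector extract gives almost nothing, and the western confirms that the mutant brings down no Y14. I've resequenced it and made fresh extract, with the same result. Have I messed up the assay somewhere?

Your mutant is probably behaving as it should. The 70% comes from adding up the whole lane after a mild IP, which counts recruitment as loading. CWC22 recruits eIF4A3 to the spliceosome without needing MAGOH-Y14, so in 0.1% Triton the mutant can still pull down intermediates. It needs MAGOH-Y14 to stay locked on the released mRNA, which is exactly where your signal disappears. The clean empty-vector control and the missing Y14 both fit.

You can requantify your existing scans before Friday. Box only the spliced mRNA band, subtract the empty-vector signal, and divide by spliced mRNA in the matching input. Then express mutant relative to wild type at each time point. The 60 and 90 minute samples should be the most reliable, and I'd expect a value far below 70%.

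Next run, split each reaction and add 1% Empigen BB to one half during binding and all washes, without crosslinking. The locked EJC survives this, while merely recruited eIF4A3 comes off. Wild type should keep its mRNA and some intermediates, since the EJC forms before exon ligation. Your mutant should fall towards background, which comparing the halves will test.

Do check that the mutant reactions make a normal amount of mRNA. If they don't, the mutant may also be stalling splicing, and you should try adding less of that extract. If you didn't keep inputs, present the result as provisional and save 10% of each reaction next time, matching FLAG levels by western.

At the meeting, show the gel with mRNA and intermediates plotted separately. The mutant appears to reach the spliceosome but fails to form a stable EJC. For a further baseline, include an intronless RNA in the next run.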